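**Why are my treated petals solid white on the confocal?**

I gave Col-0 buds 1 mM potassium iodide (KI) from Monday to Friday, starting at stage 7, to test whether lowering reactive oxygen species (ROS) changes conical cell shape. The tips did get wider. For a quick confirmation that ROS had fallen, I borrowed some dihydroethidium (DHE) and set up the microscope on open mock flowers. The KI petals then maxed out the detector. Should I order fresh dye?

Your dye may well be fine, because brighter DHE is expected after that treatment. KI scavenges H2O2, whereas DHE mainly reports superoxide. H2O2 appears to keep superoxide down, so days of KI can move the two in opposite directions in mature petals. Switching to an H2O2 dye alone would give you the dimming you wanted and hide half the result.

Saturated images cannot be quantified, so run it again.

1. Dose mock and KI groups as before, plus a 5 mM n-propyl gallate group to scavenge superoxide.
2. Pick stage 14 flowers and share their petals between DHE and the H2O2 probe CM-H2DCFDA. Dilute both in 50 mM phosphate buffer, pH 7.4.
3. Use DHE at 40 µM for 30 minutes, with 514 nm excitation and a 520–600 nm window.
4. Use CM-H2DCFDA at 10 µM for 30 minutes, wash three times in buffer, and image with 488 nm excitation and a 500–570 nm window.
5. This time, tune DHE gain on the KI petals. Tune CM-H2DCFDA on mock, look over the other groups and leave the settings alone.
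6. Stay in the middle of the adaxial blade. Subtract background, then take treated over mock separately for each dye.

You are looking for KI above one with DHE and below one with CM-H2DCFDA. If propyl gallate fails to dim DHE, then investigate your staining. Neither probe is perfectly specific, the rise has only image support, and other groups' experience is mixed, so check your own numbers.

If it holds, report both changes, since either or both might explain your tips. One sensible but untested next step is to titrate propyl gallate into the KI treatment until DHE matches mock, then see whether the tips stay wide. Do not overshoot, because removing superoxide widens them too.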